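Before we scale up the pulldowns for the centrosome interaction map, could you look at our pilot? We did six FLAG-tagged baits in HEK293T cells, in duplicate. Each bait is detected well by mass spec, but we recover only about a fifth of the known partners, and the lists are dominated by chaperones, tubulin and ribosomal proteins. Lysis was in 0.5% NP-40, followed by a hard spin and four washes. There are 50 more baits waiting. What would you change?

My best bet is that you're discarding the centrosomes in the hard spin. They're poorly soluble in 0.5% NP-40, leaving you mostly free, overexpressed bait. Before scaling up, blot equivalent amounts of supernatant, pellet, washes and eluate for two baits and a known endogenous partner of each, and check localization by immunofluorescence.

- If partners are in the pellet, try 300 mM NaCl, Benzonase and brief sonication with a gentler spin, then dilute to 150 mM for binding. Harsher extraction can break complexes, so compare side by side.
- If the bait is diffuse or aggregated, lower expression with inducible stable lines, or move the tag. The chaperones suggest excess or misfolded bait.
- If partners leave in the washes, bind for one to two hours and use three quick, cold washes.

For the remaining 50, I'd lean toward proximity labeling, which tolerates harsh lysis and works well for centrosomes, though it reports neighbors as well as binders. Test miniTurbo or TurboID on the same two baits, starting with 50 µM biotin for 10 to 60 minutes, and scale whichever method recovers more known partners over background.

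Either way, use three biological replicates and tag-only controls in every batch, scoring with SAINTexpress and checking against the CRAPome, since your dominant proteins are common background. Also check how your known partners were identified, as those found only by proximity labeling may never survive a pulldown.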